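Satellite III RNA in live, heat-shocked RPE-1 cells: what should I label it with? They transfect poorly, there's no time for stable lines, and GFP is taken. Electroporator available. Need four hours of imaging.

I'd electroporate purified dPspCas13b preloaded with a far-red guide against the SatIII repeat. This needs no expression, and the repeats concentrate the signal. Order the dye and any 2'-O-methyl phosphorothioate protection on the 5' spacer end. Leave the 3' direct repeat unmodified, since the protein must recognize it and a dye there may prevent labeling.

1. Mix protein and guide equimolar for 15 minutes at room temperature, then electroporate at roughly 0.5, 1 and 2 µM.
2. Plate on glass and allow 4 to 6 hours for recovery.
3. Heat shock at 42°C for an hour, then take low-power stacks every 5 to 10 minutes, using autofocus to counter thermal drift.

Expect a few nuclear foci, absent from unheated and nontargeting controls. Confirm once by FISH, and target the predominant G-rich transcript.

If you can't get the protein quickly, electroporate a far-red 2'-O-methyl molecular beacon. It's simpler, but can give nonspecific nuclear signal and disturb protein binding.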